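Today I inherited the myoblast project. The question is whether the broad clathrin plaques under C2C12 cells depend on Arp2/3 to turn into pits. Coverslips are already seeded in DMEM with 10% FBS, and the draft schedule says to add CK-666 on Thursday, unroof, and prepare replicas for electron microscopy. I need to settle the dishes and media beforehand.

The schedule has to start on Wednesday. CK-666 leaves abundant branched actin in 2–10% serum, which could hide a real effect on plaques. I need roughly 18 hours at 0.1% FBS, followed by 200 µM drug for 4 hours at that same serum level. Starving cells enlarges flat lattices a little, so I'll compare against DMSO dishes starved alongside them.

Before classifying shapes, I'll count the fraction of lattices touching branched actin in every group's micrographs. If treated lattices still commonly have it, I cannot conclude that Arp2/3 is dispensable.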